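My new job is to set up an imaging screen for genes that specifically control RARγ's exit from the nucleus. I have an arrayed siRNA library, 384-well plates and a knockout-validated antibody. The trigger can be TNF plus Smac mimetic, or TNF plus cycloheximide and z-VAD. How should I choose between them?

Antibody cross-reaction would be the usual fear, but the knockout validation covers that.

What bothers me is that I'd be reading regulation from the position of one protein in dying cells. A protein that is singled out for release looks just like one that leaves with its neighbours, and which of these happens can depend on the stimulus. If I simply picked the trigger with the brighter cytoplasm, I could spend the whole library on general release and call the hits RARγ regulators.

These two triggers do differ. TNF plus Smac mimetic releases RARγ within two hours and leaves its paralog RARα nuclear, whereas the cycloheximide and z-VAD cocktail releases both, for unknown reasons.

I'll favour the Smac mimetic, then, and pilot both in my screening line. I'll stain RARγ and RARα by the same method at matched times before rupture, judge each cytoplasmic fraction against the spread among untreated wells, and confirm by fractionation. A trigger goes into the screen only if RARγ moves while RARα stays put.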